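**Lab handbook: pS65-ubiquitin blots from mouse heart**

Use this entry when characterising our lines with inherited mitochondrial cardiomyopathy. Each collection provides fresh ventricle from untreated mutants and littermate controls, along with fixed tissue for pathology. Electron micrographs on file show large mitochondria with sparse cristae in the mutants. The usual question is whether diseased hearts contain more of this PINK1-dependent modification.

1. **Homogenise a piece of ventricle straight into cold RIPA before isolating anything.** Include protease and phosphatase inhibitors. Detergent releases the mark regardless of organelle shape, whereas a mitochondrial preparation may select against the misshapen organelles carrying it. Enrichment can obscure most of the build-up in parkin-deficient flies. In our mice, this remains a possibility to check.
2. Hold on ice for 10 minutes, then clear at 21,000 × g. Waiting lets membranes dissolve before solids are removed.
3. Blot 30 µg from animals of equal age and correct for total protein. Mitochondrial markers such as ATP5A can be depleted by damage, so they cannot vouch for recovery.
4. Include a USP2-digested aliquot, because bands that survive deubiquitination are likely to be nonspecific.
5. If your project requires isolated mitochondria, first save every pellet and supernatant from each genotype and run them with the step 1 extract. This locates lost signal. Switch to fractions only when they maintain the mutant-to-control difference.
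6. Stain fixed sections when results conflict, as this bypasses extraction altogether.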